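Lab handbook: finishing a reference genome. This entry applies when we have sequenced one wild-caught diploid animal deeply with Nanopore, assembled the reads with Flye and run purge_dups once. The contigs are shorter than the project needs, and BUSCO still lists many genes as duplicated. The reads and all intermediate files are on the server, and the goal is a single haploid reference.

Such drafts arise when divergent haplotypes fork the assembly graph, doubling loci and breaking contigs. Purging alone cannot mend those breaks.

1. Align reads to the whole assembly, including flagged haplotigs (redundant allelic contigs), so both alleles compete.
2. Discard only reads assigned to haplotigs, because they cause forks. Half your coverage must suffice for assembly.
3. Reassemble from scratch so broken regions are rebuilt.
4. Repeat until purge_dups finds no haplotigs, resetting cutoffs because depth falls.
5. Choose the round best balancing contiguity and BUSCO duplication without losing completeness. It need not be the last.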